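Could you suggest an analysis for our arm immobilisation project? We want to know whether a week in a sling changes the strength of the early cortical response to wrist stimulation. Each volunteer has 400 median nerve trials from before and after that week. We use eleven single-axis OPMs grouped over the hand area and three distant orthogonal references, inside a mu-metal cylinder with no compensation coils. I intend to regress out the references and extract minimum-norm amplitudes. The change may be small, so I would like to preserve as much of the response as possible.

Your ability to detect a change depends on signal-to-noise ratio (SNR) and on measuring the right piece of cortex. In a passive cylinder, interference left after regression can both swamp the response and displace its source, so a noisier visit could masquerade as plasticity.

I would provisionally add first-order homogeneous field correction (HFC). Your sensor peaks may fall by half, since brain fields look partly uniform over a small patch, but the noise can fall considerably further.

1. Apply mains notches and a 3–150 Hz band-pass. Exclude faulty channels now, or HFC will spread their noise.
2. Regress out the references as you intended.
3. Put the unit orientations of the n remaining scalp sensors into an n × 3 matrix N. Multiply the data by M = I − N pinv(N). Second order would use up eight of your eleven dimensions, so avoid it.
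4. Use ML in place of the lead field L. This lets your source amplitudes account for the attenuation.
5. Epoch, estimate covariances from the corrected data, and invert at rank n − 3.
6. Process identical channels and trials without HFC.
7. For both versions, compute sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation, taking 3 ms around the N20m and a baseline of −200 to −100 ms.
8. Adopt HFC if SNR rises across volunteers and the maxima lie near the central sulcus, where lead-field norms should also show good sensitivity.

Make that choice on a reserved subset of trials, without looking at the sling effect. Then use one pipeline for both visits and compare amplitudes within each person on the remaining trials.

Evidence for the benefit is limited, so the check matters. HFC can hurt if little interference remains, or if nearly parallel sensors see only one field lobe. For the hand area's lead field l, you want ‖Ml‖/‖l‖ to exceed the fraction of baseline noise retained.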